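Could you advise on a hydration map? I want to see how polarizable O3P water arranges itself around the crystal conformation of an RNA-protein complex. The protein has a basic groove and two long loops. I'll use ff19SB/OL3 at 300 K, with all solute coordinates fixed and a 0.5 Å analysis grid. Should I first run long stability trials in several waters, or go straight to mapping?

Putting a different solvent around an existing solute model can upset the forces that maintain a fold. That is probably why O3P with ff19SB/OL3 can disorganize bound proteins, starting at places like your loops, and produce motion that passes for improved sampling. A freely moving complex would call for fixed-charge water, with contacts monitored in both OPC and ff14SB/OL3 with SPC/E, since OPC can fail late.

But unraveling requires atoms that can move, and your solute's cannot. The loops and interface will be identical in every frame. Go straight to mapping: equilibrate the solvent, and collect frames until the density converges.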